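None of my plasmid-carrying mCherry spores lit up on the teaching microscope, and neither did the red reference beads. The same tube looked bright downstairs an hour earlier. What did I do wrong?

Probably nothing, at least with the spores. The reference beads were dark too and your tube was bright an hour ago, so the problem is almost certainly the teaching microscope's fluorescence light path or settings.

Use the beads to troubleshoot. Focus on them in transmitted light, turn that lamp off, select the red channel, and look for green or yellow excitation light on a piece of paper on the stage, without looking into the beam. Then work through these:

1. If there is no light, the source is probably off or blocked. Check the separate fluorescence power supply, intensity control, shutter, field diaphragm and neutral density sliders. A mercury lamp needs about 10 minutes to warm up, and should cool for about 30 minutes before restarting.

2. If the light is the wrong color, the wrong cube or LED is selected. mCherry excites near 587 nm and emits near 610 nm, so use an mCherry or Texas Red set, clicked fully into place. TRITC usually works with less signal, but GFP and Cy5 sets are unsuitable. Some teaching microscopes have no red set at all.

3. If the light looks right but you see nothing, check the eyepiece/camera selector and pull out any polarizing analyzer. If the beads show by eye but not on screen, start with a 500 ms exposure and autoscale the display.

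4. If the beads appear but the spores don't, you probably need more sensitivity. Coat or spore fluorescence can be much weaker than beads, so dim the room, use the 100x oil objective, and try 1 to 2 seconds on a fresh field. Include untagged spores to judge autofluorescence.

If the beads stay dark, take that same slide downstairs. Seeing it light up there confirms the instrument is at fault, and you can collect your images while whoever maintains the teaching microscope checks the lamp and filters. Meanwhile, keep the tube cold and dark. There's no need to remake the spores.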